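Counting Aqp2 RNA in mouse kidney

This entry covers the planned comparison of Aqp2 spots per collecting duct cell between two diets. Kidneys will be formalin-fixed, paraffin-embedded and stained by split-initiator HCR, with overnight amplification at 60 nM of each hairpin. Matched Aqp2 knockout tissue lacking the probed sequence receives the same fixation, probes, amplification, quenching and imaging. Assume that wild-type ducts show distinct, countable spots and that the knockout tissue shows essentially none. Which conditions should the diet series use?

Overnight amplification at 60 nM can inflate counts in FFPE tissue, and a trial of 6 nM is the first response when false spots are present or have not been excluded. The blank knockout excludes them here. It meets the same probes and hairpins, so nonspecific signal from either would have appeared in it.

1. Heat 2 µL of each 3 µM hairpin per slide, in separate tubes, at 95 °C for 90 seconds. Cool for 30 minutes in the dark at room temperature so that each folds properly.
2. Meanwhile, give the probed, washed sections 30 minutes in amplification buffer to equilibrate them.
3. Apply the pooled hairpins in 100 µL of buffer for 12 to 16 hours at room temperature. A coverslip limits drying, and darkness protects the dyes.
4. Clear free hairpins with 5× SSC and 0.1% Tween 20, washing for 5, 15, 15 and 5 minutes.
5. Quench and image a knockout section with each batch to catch any change in background.

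Run both diet groups at the standard 60 nM.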